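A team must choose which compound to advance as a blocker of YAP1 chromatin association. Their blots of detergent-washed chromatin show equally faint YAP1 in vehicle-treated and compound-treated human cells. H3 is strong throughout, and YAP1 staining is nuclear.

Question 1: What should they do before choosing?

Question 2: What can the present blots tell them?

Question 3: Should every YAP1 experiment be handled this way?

Answer 1: Crosslink intact cells with 1 mM DSP for 30 minutes, quench with Tris, and extract with 6 M guanidine. Wash the pellets, cleave with DTT and blot, expecting YAP1 to remain while actin disappears.

Answer 2: They cannot rank the compounds, because extraction may have removed bound YAP1 from every sample while sparing H3.

Answer 3: No. Ordinary fractionation suits nuclear-versus-cytoplasmic questions when it agrees with immunofluorescence. Washout varies inexplicably among labs, so the team should measure theirs by including dishes without DSP.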